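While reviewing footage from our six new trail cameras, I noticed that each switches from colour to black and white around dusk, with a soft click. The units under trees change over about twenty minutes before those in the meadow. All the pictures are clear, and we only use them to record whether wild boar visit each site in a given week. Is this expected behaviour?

Yes, that's exactly what they should do. In daylight, a small filter sits in front of the sensor to block infrared and keep the colours natural. When the light fades, the camera moves that filter aside, which makes the click, and records in black and white using its infrared LEDs. The reverse happens at dawn.

Each unit switches according to its own light sensor. It gets dark sooner under trees, so a twenty minute lead over the meadow is unsurprising. Those cameras will probably also return to colour later in the morning, and the gap will shift with cloud and leaf cover.

Wild boar are easy to recognise in black and white, and your pictures are clear, so the changeover makes no difference to a weekly record of visits. You can leave the cameras as they are and use both kinds of picture.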